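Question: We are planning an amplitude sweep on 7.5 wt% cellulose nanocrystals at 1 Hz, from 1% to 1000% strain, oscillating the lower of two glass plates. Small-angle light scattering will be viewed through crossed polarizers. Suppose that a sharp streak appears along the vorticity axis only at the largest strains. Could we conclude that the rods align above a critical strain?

Best answer: Turning up the strain also changes which parts of the apparatus you illuminate. When one control alters both the specimen and its surroundings, a threshold could belong to either.

A wider swing carries new glass into the beam, and the sample's birefringence changes too. The fixture or optics can generate vorticity-axis streaks even under crossed polarizers, so your "critical strain" might be merely the excursion that reaches a streak-producing patch.

On that result alone, the origin is undetermined. Collect sample-free images at several lower-plate angles spanning the whole swing, at identical optical settings, because a blank at the rest position could look perfect. Clean if streaks appear, and mask those that remain before any azimuthal analysis. If instead your streak is absent from every blank, survives cleaning and reloading, and follows deformation reproducibly, leave it unmasked and interpret it as micron-scale structure. Alignment of the rods themselves would still need birefringence or X-ray evidence.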